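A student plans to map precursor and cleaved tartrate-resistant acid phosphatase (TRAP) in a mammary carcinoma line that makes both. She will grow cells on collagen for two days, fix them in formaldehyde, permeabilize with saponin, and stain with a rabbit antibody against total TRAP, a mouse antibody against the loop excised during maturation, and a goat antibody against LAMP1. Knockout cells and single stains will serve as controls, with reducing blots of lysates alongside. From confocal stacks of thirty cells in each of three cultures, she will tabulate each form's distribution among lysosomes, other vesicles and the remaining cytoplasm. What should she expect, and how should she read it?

Precursor TRAP should bind both TRAP antibodies, probably in the secretory pathway and some vesicles, while cleaved enzyme should bind only the total antibody and is likely to be enriched in LAMP1 compartments. Formaldehyde and saponin ordinarily give access to these luminal proteins. Knockout cells will expose nonspecific staining and single stains will reveal bleed-through, so neither is the main concern.

The difficulty is that cleaved TRAP has no signal of its own. It can be recognized only as total staining with too little loop staining, which requires knowing how much loop signal pure precursor would give. Nothing in the plan supplies that value. The antibodies differ in affinity and brightness, so their intensities cannot simply be subtracted, and a vesicle containing mostly cleaved enzyme could still be double positive and be scored as precursor. Conversely, precursor whose loop is masked by fixation or a binding partner could be scored as cleaved. The knockout lacks both forms, and the blots show denatured protein pooled from all compartments, so neither resolves this.

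How much the forms mix within vesicles is uncertain, but mixing is likely wherever cleavage occurs, making the table least reliable in the places of greatest interest. Signal in the remaining cytoplasm would more plausibly represent unresolved endoplasmic reticulum or small carriers than free cytosolic enzyme.

She should therefore replace the two-form table with background-corrected loop-to-total ratios for each compartment, summarized by culture. As a reference, she should identically stain and image knockout cells re-expressing TRAP under a protease inhibitor such as E-64d, provided their blot shows almost exclusively precursor. A lysosomal ratio well below that of the reference lysosomes would support enrichment of cleaved TRAP. Without such a reference, the images support a map of accessible precursor and total TRAP only.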